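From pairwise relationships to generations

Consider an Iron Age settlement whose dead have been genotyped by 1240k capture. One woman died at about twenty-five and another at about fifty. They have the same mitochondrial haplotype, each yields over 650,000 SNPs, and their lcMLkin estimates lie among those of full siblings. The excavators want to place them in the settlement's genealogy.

Recording them immediately as sisters could merge two generations. The estimate of k0, the proportion of the genome lacking identity by descent, can reach sibling values in a true parent and child despite ample coverage. Evidence on how commonly this occurs is thin, so confirmation belongs before tree building.

Two views of the chromosomes provide it. After separate imputation with GLIMPSE, ancIBD segments beyond 12 cM are few and span nearly all the autosomes in parent and child. In siblings they are more numerous and span about three quarters. Local pseudo-haploid mismatch, meanwhile, is flat at 0.75b for parent and child, where b is the unrelated mean, but forms long steps at 0.5b, 0.75b and b for siblings. Windows begin at 1 Mb and grow until sqrt(p(1−p)/n), with n SNPs and mismatch p, falls well short of 0.25b.

Agreement between the views outweighs k0, while disagreement leaves the type unresolved. Should the women prove to be mother and daughter, their relatives must show which is which, because the one who died younger could be the mother.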